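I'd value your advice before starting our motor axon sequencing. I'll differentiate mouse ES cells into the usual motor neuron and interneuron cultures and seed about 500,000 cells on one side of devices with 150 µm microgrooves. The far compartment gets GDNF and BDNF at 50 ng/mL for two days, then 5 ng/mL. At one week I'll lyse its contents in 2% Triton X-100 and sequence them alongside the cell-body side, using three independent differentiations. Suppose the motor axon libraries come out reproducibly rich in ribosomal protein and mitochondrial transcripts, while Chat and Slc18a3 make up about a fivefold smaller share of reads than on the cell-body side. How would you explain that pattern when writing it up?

The grooves hold back cell bodies while letting axons grow through, so the far compartment mainly samples RNA that has travelled down axons. That is a selective pool. Axons typically carry abundant ribosomal protein mRNAs and nuclear-encoded respiratory chain mRNAs, and their mitochondria contribute transcripts of their own. ChAT and the vesicular acetylcholine transporter, by contrast, are made largely in the cell body and shipped as proteins, so a cholinergic axon needs little of either message.

Since the cultures are mixed, I would ask whether interneuron axons could be diluting the cholinergic signal. To explain a fivefold drop, motor neurons would have to contribute about five times less of the RNA beyond the grooves than on the seeded side. If they made up roughly half of the culture, they would have to supply only a tenth of the axonal material. That is implausible here, because motor neurons readily extend long axons and GDNF and BDNF encourage them across. The cell-body side contains interneurons too, so your reference is already diluted.

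I would therefore write it up as differential RNA localisation: "Relative to the somatodendritic compartment, axons from motor neuron cultures were enriched in transcripts associated with translation and mitochondrial energy production, while Chat and Slc18a3 were about fivefold less represented, consistent with somatic synthesis and axonal transport of their proteins." Express these as shares of each compartment's reads, with the three differentiations as your biological replicates.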